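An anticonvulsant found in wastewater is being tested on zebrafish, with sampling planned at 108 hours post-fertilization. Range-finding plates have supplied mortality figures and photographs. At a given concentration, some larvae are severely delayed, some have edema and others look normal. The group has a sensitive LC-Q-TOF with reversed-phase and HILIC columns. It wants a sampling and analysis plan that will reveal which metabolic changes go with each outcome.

The telling detail is that identically dosed larvae look different. A pool's composition is roughly the biomass-weighted mean of its members, so a fivefold rise in one of ten equal-sized larvae becomes a 1.4-fold rise attributable to nobody.

That sacrifice pays only if extra tissue reveals more. Yet signal need not grow with loading, and one larva can yield as many filtered features as ten. Saturation and ion suppression are possible, untested explanations. The default is therefore one scored larva per replicate, and the steps follow.

1. Because laboratories get mixed results, pilot one, two and ten larvae. Compare filtered counts and needed metabolites, pooling only if singles clearly fall short.
2. To obtain affected survivors, choose about three concentrations causing 1–20% lethality, also weighing severe sublethal effects.
3. To preserve identity, expose about 16 embryos per concentration in separate wells, alongside same-clutch vehicle controls. Score and freeze individually. Analyze 8–12 per condition, spanning the phenotypes.
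4. Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge. Start with 20 µL injections for reversed-phase and 4 µL for HILIC, in both polarities.
5. Measuring technical noise requires uniform material, so pool spare controls and dilute to one larva equivalent. Give each batch blanks, about five reference aliquots and a 50–200% dilution series.
6. Real signals exceed background and follow concentration. Require a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. Nine-tenths or more may go.
7. To remove batch and clutch effects, divide intensities by the batch's reference median, then by the same-clutch control median.

Label phenotypes on a principal component plot, inspecting later components if abnormalities dominate. If increased features dwindle with dose while decreases mount alongside severe delay, suspect general toxicity and interpret a lower concentration. These associations cannot establish causation.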